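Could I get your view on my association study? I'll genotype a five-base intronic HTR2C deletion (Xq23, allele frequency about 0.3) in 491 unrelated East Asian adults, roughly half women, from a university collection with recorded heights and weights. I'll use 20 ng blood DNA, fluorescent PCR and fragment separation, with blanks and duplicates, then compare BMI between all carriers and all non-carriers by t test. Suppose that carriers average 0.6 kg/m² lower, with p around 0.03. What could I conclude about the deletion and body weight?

Let's follow the deletion from the chromosome into our two groups. In the tube it has an easy time, since 20 ng of blood DNA supplies thousands of templates and a five-base difference is readily resolved. The important step happened at conception. Because it sits on the X chromosome, it had one chance to reach each man and two chances to reach each woman.

At an allele frequency of 0.3, we expect 30% of men to carry it, compared with 1 minus 0.7 squared, or 51%, of women. That gives us roughly 125 women and 74 men among carriers, and 120 women and 172 men among non-carriers. Our carriers are therefore about 63% female and our non-carriers about 41% female. This 22-point imbalance comes from inheritance, so a larger sample would not remove it.

Is it big enough to matter? To produce the whole 0.6 kg/m², women would need to average about 2.7 kg/m² below men. In East Asian adults, particularly younger ones in a university collection, a gap of roughly 1.5 to 2.5 is plausible. Multiplying by 0.22, we get carriers about 0.3 to 0.55 kg/m² lower even if the deletion does nothing. Your p value implies a standard error near 0.28, so the remainder would be around one standard error or less.

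We therefore could not conclude from this t test that the deletion is associated with body weight independently of sex. The likeliest reading is that much or all of the difference reflects the extra women among carriers. We should compare deletion and non-deletion men, analyse women by zero, one or two copies, and combine the evidence in a regression adjusted for sex and age, stating how male dosage is coded. The difference will probably shrink and lose significance. If it persists within the sexes, it would support an association with the locus, though not show that the deletion itself is causal.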